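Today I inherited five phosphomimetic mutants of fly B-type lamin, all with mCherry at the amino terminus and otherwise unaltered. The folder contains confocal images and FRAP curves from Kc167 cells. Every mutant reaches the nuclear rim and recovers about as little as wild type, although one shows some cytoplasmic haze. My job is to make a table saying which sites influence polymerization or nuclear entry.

I cannot write "no effect" in any row yet. All these proteins can be farnesylated, and that lipid can keep a weak polymerizer both at the envelope and slow to move. For now, the entry is "no clear difference detected in the farnesylated protein; anchoring could conceal a defect."

The essential job is cloning. I will swap the CaaX cysteine for serine in wild type and all five mutants, including those that look perfect, giving twelve constructs. Each mutant gets compared with the wild type of its own background at matched expression, since anchor removal alone weakens the rim.

At 24 and 48 hours, I will score about 200 cells per construct as nuclear or cytoplasmic if at least 75% of the signal lies there, and otherwise as mixed. Then I will repeat FRAP compartment by compartment, with free mCherry for reference.

Defects confined to the unanchored set would point to compensation, which I will follow up with an assembly assay on purified protein. Support for masking is narrow, so it may apply to none of these sites.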